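The PCR primers HepF300/HepR900 are meant to detect the parasite Hepatozoon in reptile blood. When a relative such as Schellackia is also present, they preferentially copy the relative. The sequence trace looks clean, and a doubly infected lizard is scored as free of Hepatozoon.

Genome assemblers that start from short reads can omit whole gene clusters from bacteria of extreme GC content, even with deep coverage, possibly through library bias or collapsed repeats. Both methods produce convincing output from which something real is missing.

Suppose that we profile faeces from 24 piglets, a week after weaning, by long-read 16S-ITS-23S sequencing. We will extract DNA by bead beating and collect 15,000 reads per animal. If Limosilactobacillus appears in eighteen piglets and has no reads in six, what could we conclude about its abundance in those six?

The inference rests on one route for recovering many different sequences. Such routes can consistently shortchange some members, and further reading only resamples what got through. Here the genus corresponds to Hepatozoon or the omitted cluster. The usual 95% ceiling, 3/N or 0.02%, assumes average recovery, so we might wrongly declare six piglets depleted.

Long-read 16S-ITS-23S profiling can return nothing for a genus making up 10% or more of a community, while detecting it elsewhere. Neither the depth nor the eighteen positives justify a ceiling. The cause is unknown and laboratories' results are mixed, so check your own workflow. Test the same DNA by genus-specific and total bacterial qPCR, including known positives and extraction blanks. A signal clearly above the blanks marks a false negative. Otherwise, take the ceiling from that assay's validated detection limit. Until then, report "not detected", without a percentage.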